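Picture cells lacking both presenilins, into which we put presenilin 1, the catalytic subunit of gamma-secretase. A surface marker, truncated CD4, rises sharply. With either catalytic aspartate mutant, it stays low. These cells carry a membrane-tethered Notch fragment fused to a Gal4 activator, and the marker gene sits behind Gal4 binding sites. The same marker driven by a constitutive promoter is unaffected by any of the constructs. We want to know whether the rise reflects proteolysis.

When would you distrust those mutants? You would worry if the protease might be raising a membrane protein by binding it and keeping it from degradation. Catalytic aspartates can contribute to that binding, so you would need an inactive enzyme that retains them, such as a PAL-motif mutant.

But look at how our marker is made. Its gene switches on when Gal4 reaches the nucleus, and Gal4 gets there by being cut loose from an established substrate. Under another promoter, the very same protein ignores presenilin. The enzyme is plainly not sheltering it, and the ordinary comparison will serve.

So check that the presenilin constructs are comparably expressed, gate on live transfected cells, and record the median marker fluorescence. Subtract the empty-vector background, express each mutant as a fraction of wild type, and report the uncertainty across independent transfections. With both mutants at background, you can conclude that the rise depends on gamma-secretase cleaving the Notch fusion.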